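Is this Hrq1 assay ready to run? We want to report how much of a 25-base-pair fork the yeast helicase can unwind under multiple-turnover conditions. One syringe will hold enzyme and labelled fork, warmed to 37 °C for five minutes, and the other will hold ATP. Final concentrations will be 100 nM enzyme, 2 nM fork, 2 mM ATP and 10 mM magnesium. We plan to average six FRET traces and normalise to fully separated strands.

You intend to describe what an enzyme can do from just one way of assembling its reaction. Two mixtures with the same final composition need not behave alike, because the protein may carry over some effect of the conditions in which it was held. Averaging won't expose this, since every shot has the same past.

In your plan, Hrq1 warms up beside DNA and sees ATP only at time zero. With this helicase, that gives tidy, reproducible traces that can understate unwinding about twofold. Preincubating with ATP and starting with DNA can lift a plateau of roughly 30% to roughly 70% on the same fork. The cause is unsettled, and purified monomers benefit too. As written, your assay could lead you to publish a limit that the enzyme readily exceeds.

Add a second mixing order before you run it. Put enzyme, ATP and magnesium in one syringe for five minutes at 37 °C, and the fork in the other, keeping the final concentrations as listed. Fit each set with one exponential, or two if needed, and compare the rates and summed amplitudes. Report each plateau with its order, and don't attribute a low one to reannealing or poor processivity until you have seen both.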